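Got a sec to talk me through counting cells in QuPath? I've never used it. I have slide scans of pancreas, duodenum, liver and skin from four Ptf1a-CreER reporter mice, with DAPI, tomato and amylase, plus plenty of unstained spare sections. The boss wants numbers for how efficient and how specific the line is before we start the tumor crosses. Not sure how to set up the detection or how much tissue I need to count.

Detect cells on DAPI, then classify them by tomato and amylase. Efficiency is the percentage of amylase-positive cells that are tomato-positive, and specificity is the percentage of tomato-positive cells that are amylase-positive.

1. Create a project, set the images to fluorescence and check the pixel size.
2. Using only DAPI, annotate five to ten scattered regions per pancreas, ideally across three levels. Around 5,000 cells per mouse is plenty.
3. Run Cell detection, starting at 0.5 µm pixels, sigma 1.5 µm, nuclear area 10 to 200 µm² and expansion 3 µm. Adjust the threshold until the outlines fit.
4. Create a single measurement classifier for each marker and combine them. Set tomato against an uninduced or Cre-negative control if available.
5. Check a few hundred cells by hand, turn the workflow into a script and run it across the project. Report each mouse separately, so n is four.

For off-target labeling, inspect whole sections of duodenum, liver and skin, plus pancreatic ducts and islets. Verify positives by eye, since autofluorescence fools classifiers, and report them per area or total cells. Even rare cells can seed tumors in your crosses, so identify them on your spare sections with CK19, insulin, ERG or CD45, as their location suggests.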